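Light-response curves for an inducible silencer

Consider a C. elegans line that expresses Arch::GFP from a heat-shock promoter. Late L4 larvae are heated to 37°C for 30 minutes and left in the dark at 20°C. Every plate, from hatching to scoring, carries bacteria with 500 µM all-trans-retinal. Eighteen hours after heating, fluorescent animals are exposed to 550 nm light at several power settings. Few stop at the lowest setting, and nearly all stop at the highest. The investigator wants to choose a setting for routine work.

Counts like these arise when newly made Arch binds dietary retinal and then, under light, pumps enough protons to silence the cells that drive movement. Activity takes about 12 hours to develop after induction, while free retinal seems to run short within about 6 hours of withdrawal. Worms taken off retinal around the time of heat shock therefore glow but show essentially no paralysis at any usual setting.

Here, every plate contained retinal, so the cofactor was available as the protein accumulated. Eighteen hours is also within the usual testing window of 12–24 hours. The counts can be read as an ordinary intensity response.

Divide the power measured at the plate by the illuminated area to obtain mW/mm², and plot the fraction stopped against that value. As a rough guide, expect half to stop at a few mW/mm² and nearly all at 11–16 mW/mm². Choose the lowest intensity on the plateau, and confirm as usual that worms never given retinal keep moving under it. The feeding schedule needs no change.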